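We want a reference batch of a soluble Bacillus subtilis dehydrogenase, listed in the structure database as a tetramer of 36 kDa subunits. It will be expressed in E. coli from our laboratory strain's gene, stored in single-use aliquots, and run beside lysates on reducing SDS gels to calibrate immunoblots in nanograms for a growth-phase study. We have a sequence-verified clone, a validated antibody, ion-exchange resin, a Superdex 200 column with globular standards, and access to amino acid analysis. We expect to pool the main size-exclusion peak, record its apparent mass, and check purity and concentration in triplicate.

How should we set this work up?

The apparent mass is the result most likely to look troubling, and it matters little for this use. A database tetramer may reflect crystal packing or different solution conditions, and elution from Superdex 200 depends on shape and dissociation as well as mass. The main peak could therefore fall well away from 144 kDa without anything being wrong. On a reducing SDS gel, both standard and lysate protein should run as 36 kDa chains, and a nanogram of those chains is the same whatever assembly they came from. Lost activity or cofactor is harmless for the same reason.

A mismatch between standard and target would be more serious, but the verified clone comes from your own strain, so the antibody should meet the same sequence in both. A modification made only in Bacillus could alter recognition, although nothing here points to one.

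The real sensitivity lies in the assigned concentration, because any error passes into every lysate value. Dye assays vary between proteins, and a bound nicotinamide cofactor could inflate absorbance at 280 nm, but amino acid analysis avoids both problems. It does count contaminants, and an E. coli protein of similar subunit size could hide under your band. After overexpression and two different separations, I would expect that contribution to be small beside ordinary blot variation. Single-use aliquots remove repeated thawing as a source of drift, while running the standard beside the lysates accounts for most differences in transfer and detection between blots.

Go ahead as planned, with ion exchange followed by size exclusion, pooling the main included peak and recording its mass as apparent. Make your triplicate purity and concentration checks on the final pool, using the amino acid analysis you already have for the concentration, and freeze the aliquots. There is no need to establish the oligomeric state first.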